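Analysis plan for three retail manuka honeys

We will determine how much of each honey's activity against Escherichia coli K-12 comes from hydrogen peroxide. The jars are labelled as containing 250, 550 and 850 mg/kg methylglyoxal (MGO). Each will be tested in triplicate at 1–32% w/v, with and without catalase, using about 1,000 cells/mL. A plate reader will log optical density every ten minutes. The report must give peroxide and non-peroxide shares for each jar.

**Controls.** Each honey will be paired with artificial honey of equal MGO content, tested at the same dilutions with and without catalase. This pairing is essential because catalase can weaken MGO itself, which inflates a simple subtraction. No general correction factor exists. Untreated, catalase-only and sugar-only wells will also be included.

**Outcome.** We will follow growth for 24 hours and interpolate when each well reaches 10% of the untreated maximum blank-corrected OD. Delay is that time minus the time for the corresponding broth control, with or without catalase. Final OD would miss the lengthened lag. Wells that never cross will be listed as over 24 hours and excluded from subtraction.

**Estimate.** At each concentration, P is the delay catalase removes from honey, and R is the delay it removes from the MGO match. Dividing P − R and P by the honey's delay without catalase gives an approximate range for the peroxide share. The remainder is non-peroxide. We will claim peroxide activity only where P exceeds R beyond replicate error.

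**Limits.** The adjustment is unvalidated, so direct peroxide measurements will accompany it.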